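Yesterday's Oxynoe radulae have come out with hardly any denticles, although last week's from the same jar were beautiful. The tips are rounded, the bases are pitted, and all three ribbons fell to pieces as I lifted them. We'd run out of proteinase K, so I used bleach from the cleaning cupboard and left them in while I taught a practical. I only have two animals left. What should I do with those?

Keep both animals in their preservative until you have more proteinase K, then repeat last week's method. The bleach almost certainly did the damage: long exposure erodes fine denticles, pits the teeth and destroys the membrane holding them together. Last week's results show that the material itself is fine.

Process one animal first, after photographing it and saving tissue for DNA. Dissect out the buccal mass and rinse it in water. If last week's recipe isn't written down, a usual starting point is 20 µl of 20 mg/ml proteinase K in 180 µl of lysis buffer at 56 °C, checked hourly at first and left overnight if needed. Anyone with a tissue DNA extraction kit can probably spare that much. Rinse three times in distilled water, moving the ribbon in a pipette drop, and arrange it on the stub while wet. Check it in the SEM before touching the last animal.

If you can't get enzyme and can't wait, use 10% sodium or potassium hydroxide at room temperature. It usually takes several hours to overnight and is much more forgiving than bleach, but inspect it periodically and rinse as soon as the tissue clears. I wouldn't risk cupboard bleach on either specimen, since its strength and additives are uncertain and even diluted bleach needs watching minute by minute.

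Keep yesterday's preparations labelled as overdigested, and leave them out of your measurements and descriptions of tooth shape.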